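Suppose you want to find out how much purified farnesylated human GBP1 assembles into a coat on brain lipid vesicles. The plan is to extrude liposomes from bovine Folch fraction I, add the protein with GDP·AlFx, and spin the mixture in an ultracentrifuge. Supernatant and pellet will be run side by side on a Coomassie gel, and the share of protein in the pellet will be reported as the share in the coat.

The choice of extract decides what this reaction makes. Activated GBP1 coats Avanti porcine brain polar lipid (BPL), whereas beside Sigma Folch fraction I it mostly builds free polymers. Those sediment with or without vesicles, so a heavy pellet band cannot establish a coat. Begin with BPL and, because laboratories differ in their results on this preference, inspect your own preparations.

Set up three reactions in magnesium-containing buffer: BPL, Folch and no liposomes. Use 10 µM protein and 0.5 mg/ml liposomes extruded to 100 nm. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, leave for 10–15 minutes at room temperature, and dilute tenfold for negative-stain electron microscopy. Coats appear as a fringe about 30 nm thick along the vesicle outline. Free polymers appear as discs about 60 nm across, sometimes stacked.

If neither lipid is coated, polymers in the lipid-free sample call for fresh lipids, and their absence calls for checking farnesylation and activation. If your Folch is coated, keep it. If only BPL is coated, do the experiment with BPL.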